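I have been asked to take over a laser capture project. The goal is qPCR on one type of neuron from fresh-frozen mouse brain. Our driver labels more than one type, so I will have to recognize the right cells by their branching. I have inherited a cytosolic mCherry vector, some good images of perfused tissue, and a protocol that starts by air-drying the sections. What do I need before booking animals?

Those images cannot tell me what I will see, because that tissue was fixed. In a thawed, unfixed section, soluble mCherry disappears within seconds to minutes, apparently escaping through damaged membranes.

So my first decision is whether I really need branches. For cell bodies alone, I would try our reporter with fresh embedding, precooled slides and sections kept frozen until quick dehydration. That can preserve tdTomato and EGFP somata, but it is untested for dendrites.

I do need branches, so I want the fluorophore attached to a multipass transmembrane protein. Standard eNpHR3.0-YFP will do, provided the map shows no 2A or IRES between the two parts. I will aim to label roughly 10% of cells so that their arbors stay separate.

I will cut at 10–12 µm, dry for five minutes, and use 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute. At 40×, I will pick cells promptly before they bleach. The tissue evidence is qualitative and limited to dentate gyrus, so one unfixed brain goes through everything first.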